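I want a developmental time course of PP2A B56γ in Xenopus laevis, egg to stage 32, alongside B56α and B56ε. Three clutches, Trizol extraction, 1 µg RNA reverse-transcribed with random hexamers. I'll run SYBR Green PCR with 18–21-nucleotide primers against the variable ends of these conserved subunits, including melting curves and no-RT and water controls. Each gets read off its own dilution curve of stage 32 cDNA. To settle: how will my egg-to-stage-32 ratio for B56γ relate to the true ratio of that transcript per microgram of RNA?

Let's imagine that the ratio came out wrong despite clean melts and blanks, and work backwards. The dilution curves only test stage 32 cDNA, so they can't see whether egg RNA was copied less efficiently. The obvious suspect is the poly(A) tail, since many maternal messages have short tails that change after fertilisation. That could badly distort oligo(dT) priming, but we are using total RNA and random hexamers, so tail length hardly matters.

Next we could blame yolk or other carryover inhibiting reverse transcription. To give us a twofold error, it would have to halve the yield at one stage relative to the other. Stage 32 embryos still contain plenty of yolk, and both samples get the same extraction and input, so with clean RNA we'd expect a much smaller difference.

Finally, our primers sit in variable ends, which can differ between splice forms and between the L and S gene copies. A single melt peak wouldn't reveal a form that we never amplified. This matters if we extend the result to all B56γ messages, so we should check which forms the primers match. For the targeted transcript, however, the amplicon is the same at both stages, and the curve accounts for its efficiency.

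So we should expect our egg-to-stage-32 ratio to match the true ratio of that transcript per microgram of RNA, within ordinary qPCR error and with no built-in bias in either direction. The arbitrary units cancel within each gene, although they don't let us compare absolute γ, α and ε abundance.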